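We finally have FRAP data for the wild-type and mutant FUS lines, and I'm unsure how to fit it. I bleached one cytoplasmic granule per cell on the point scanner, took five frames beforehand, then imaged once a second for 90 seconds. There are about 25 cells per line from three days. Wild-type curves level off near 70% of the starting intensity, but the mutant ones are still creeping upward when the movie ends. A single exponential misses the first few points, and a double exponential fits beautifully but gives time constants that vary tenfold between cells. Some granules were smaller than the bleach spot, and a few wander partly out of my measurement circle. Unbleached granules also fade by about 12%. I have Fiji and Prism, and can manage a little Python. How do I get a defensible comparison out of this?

I'd compare recovery at a fixed time, such as the mean over 80 to 90 seconds, which needs no fit. Your double exponential is underconstrained, and without a mutant plateau you can't separate slow exchange from an immobile fraction.

In Fiji, follow each granule with a fixed-size circle using TrackMate, positioning it manually through the dim frames. Exclude granules that fuse or leave focus, blind to genotype. Subtract background, then divide by the background-subtracted signal from unbleached granules in the same cell to correct fading. Scale the prebleach mean to one and the first postbleach frame to zero.

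Analyse fully and partly bleached granules separately, since partial bleaches also report internal mixing. Check that granule size and bleach depth are comparable between lines. Free cytoplasmic FUS refilling the spot probably explains the fast early points.

In Prism, show the mean curves and plot each cell's late recovery, coloured by day. Run a paired t-test on the daily means (n = 3), assuming both lines were imaged each day, and report the difference with its confidence interval.

If you need half-times or mobile fractions, record both lines again, every second for 20 seconds and then every five seconds for five to ten minutes. Once they plateau, fit each day's mean curve.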